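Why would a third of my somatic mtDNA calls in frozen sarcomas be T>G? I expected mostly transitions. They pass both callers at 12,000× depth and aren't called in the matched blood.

Most likely they're sequencing artefacts, since real mtDNA T>G mutations are rare and both callers see the same systematic errors, whatever the depth. Start by plotting the spectrum by allele fraction. If T>G piles up at 1–5%, use a 5% cutoff and treat lower calls as unresolved, since some may be real. Then look for the source:

1. Illumina miscalls are plausible, especially after G-rich sequence or on two-colour instruments. Inspect a dozen calls for low base quality, one read direction and late-cycle positions. Trim poly-G tails, then require Q30 bases and support on both strands.
2. A run or library effect could spare blood processed separately. Group calls by batch, check raw blood counts for subthreshold signal, and filter against same-run normals.
3. Misalignment is likely if calls cluster around homopolymers such as 303–315. Mask those sites.

Artefacts can appear on both strands too. If the excess persists above 5%, or you need the lower calls, resequence a few from fresh, error-corrected libraries on different chemistry, or test them by ddPCR.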